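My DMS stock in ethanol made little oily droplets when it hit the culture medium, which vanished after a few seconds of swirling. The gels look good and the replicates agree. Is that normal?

Yes, that's normal. DMS is a dense, oily liquid with limited solubility in water, so it briefly comes out of solution as the ethanol disperses, then dissolves as you swirl. With droplets that clear in seconds, good gels and matching replicates, you have no reason to change the protocol.

A few habits will keep it consistent:

- Dilute the DMS in anhydrous ethanol just before use, since it slowly reacts with ethanol and is hydrolyzed by water.
- Add it to prewarmed medium and swirl immediately, the same way each time. For adherent cells, tilt the dish and pipette into the pooled medium so that concentrated DMS doesn't land on the monolayer.
- Keep the final ethanol concentration and the time to quench constant, and give the untreated control the same volume of ethanol.

It would only need attention if droplets lingered on the bottom of the vessel, which can overdose nearby cells while underdosing the rest. That is most likely when you raise the dose or work colder. If it happens, mix the DMS vigorously into warm medium and apply it straight away, or lower the concentration.

Dissolved DMS is still volatile and carcinogenic, so keep the cultures in the fume hood until they are quenched, and collect the medium and tips as DMS waste.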